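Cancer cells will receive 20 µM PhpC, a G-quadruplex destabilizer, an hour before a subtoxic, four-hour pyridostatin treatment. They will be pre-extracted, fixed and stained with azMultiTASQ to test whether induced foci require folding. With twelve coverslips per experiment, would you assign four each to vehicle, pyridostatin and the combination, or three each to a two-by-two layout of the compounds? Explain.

Model answer: Ligand toxicity might distort counts, but the dose is stated to be subtoxic. The choice turns instead on whether an antagonist can be assumed silent when given alone. If it changes the starting level, two endpoints no longer reveal the sizes of two responses. Here, foci added by PhpC could replace those it prevents, falsely suggesting that pyridostatin acts independently of folding.

Choose the two-by-two layout. Under this protocol PhpC itself can increase foci, roughly 1.5-fold in the nucleus and 4.5-fold in the cytoplasm, although the evidence is thin and the cause unknown. For each compartment and independent experiment, calculate combination/PhpC and divide it by pyridostatin/vehicle, which must itself clearly exceed one. Test whether the logarithm of this quotient falls below zero across experiments. Because a larger denominator shrinks a ratio anyway, also confirm that pyridostatin adds fewer foci to the PhpC baseline than to vehicle.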